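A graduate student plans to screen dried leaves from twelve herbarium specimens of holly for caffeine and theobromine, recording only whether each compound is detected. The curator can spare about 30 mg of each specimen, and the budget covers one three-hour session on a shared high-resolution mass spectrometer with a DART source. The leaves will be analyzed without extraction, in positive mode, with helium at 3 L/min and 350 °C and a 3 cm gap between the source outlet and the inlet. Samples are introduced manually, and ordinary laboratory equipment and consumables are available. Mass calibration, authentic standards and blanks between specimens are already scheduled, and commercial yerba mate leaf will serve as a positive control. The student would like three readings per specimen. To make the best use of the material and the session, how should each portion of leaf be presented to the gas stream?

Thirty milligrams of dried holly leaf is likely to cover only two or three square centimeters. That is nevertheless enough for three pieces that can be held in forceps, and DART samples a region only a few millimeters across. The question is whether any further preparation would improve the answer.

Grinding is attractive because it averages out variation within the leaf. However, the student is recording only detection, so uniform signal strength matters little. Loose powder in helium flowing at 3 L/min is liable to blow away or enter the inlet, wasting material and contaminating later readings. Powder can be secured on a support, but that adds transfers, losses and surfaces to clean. But would an intact piece stay intact? Herbarium leaf is already brittle, and gas at 350 °C could scorch and crack it. Forceps hold only one end, so any fragments would be blown toward the inlet. Lodged there, they could release caffeine during later readings and make negative specimens look positive. Blanks would reveal that, but cleaning could consume the only session.

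The leaf therefore needs a wrapper that retains solids and passes vapor, and ordinary filter paper should serve for a short exposure. Divide each specimen into three portions of about 10 mg, breaking them just enough to fit and expose fresh edges. Place each at the tip of a fresh paper disc folded twice into a cone. Clamp it shut, with the clamp outside the stream, and hold the tip at a fixed position on the gas axis for about 30 seconds. Thirty-six readings should fit comfortably.

Paper may weaken faint signals, so begin by confirming both compounds in identically wrapped mate, and use empty cones for the scheduled blanks.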